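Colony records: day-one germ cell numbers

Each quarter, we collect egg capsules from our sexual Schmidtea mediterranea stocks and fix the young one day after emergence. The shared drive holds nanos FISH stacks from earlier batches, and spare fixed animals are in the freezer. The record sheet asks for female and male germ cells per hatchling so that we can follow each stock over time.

1. Stain for nanos, piwi-1 and nuclei. Around 60% of anteroventral nanos cells are piwi-1-negative and probably somatic, which inflates female entries about 2.5-fold.
2. Confirm that neighboring neoblasts show piwi-1, because weak staining would exclude real germ cells.
3. Count double-positive cells slice by slice, since projections merge neighbors.
4. Enter the regions separately, because dorsolateral male counts carry no such excess.
5. Do not swap in klf4l, which finds only slightly over half the female germ cells.
6. Log the rejected cells too, as the expected proportions have little independent confirmation.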